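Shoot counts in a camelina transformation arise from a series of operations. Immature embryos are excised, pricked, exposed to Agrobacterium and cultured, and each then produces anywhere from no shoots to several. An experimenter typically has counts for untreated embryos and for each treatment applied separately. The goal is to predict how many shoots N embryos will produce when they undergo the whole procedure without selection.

Let U be the untreated yield per embryo. Pricking adds w, so its yield is P = U + w. Inoculation adds a, giving A = U + a. Embryos receiving both yield C = U + w + a + d, where d is whatever arises only when the treatments meet.

Rearranging gives d = (C − P) − (A − U). None of the separate treatments contains d, so no amount of replicating them can determine it. Taking P as an upper limit silently assumes that a + d cannot be positive.

In immature camelina embryos, a is near zero, yet d can exceed P itself. C can thus be more than twice the supposed limit.

It follows that C must be measured directly. Run all four treatments without selection, using live Agrobacterium for the inoculations and at least three dishes of 20 embryos apiece. Divide each dish's ten-week shoot count by its starting embryos, average, and forecast N × C. Evidence for a positive d is still slender, so estimate it anew for each line and strain, and do not apply it under selection.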